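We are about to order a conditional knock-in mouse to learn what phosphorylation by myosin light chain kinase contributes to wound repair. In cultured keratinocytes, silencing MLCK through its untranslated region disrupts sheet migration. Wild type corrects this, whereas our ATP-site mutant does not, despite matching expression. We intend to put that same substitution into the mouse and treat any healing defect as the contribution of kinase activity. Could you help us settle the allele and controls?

Hold the order until you have inactivated MLCK by another route in culture. MLCK also binds actin and other proteins, and your substitution might alter its conformation or interactions while leaving expression normal. The mouse would inherit that defect, so poor healing could appear to confirm a catalytic role that does not exist.

1. Block activation by calmodulin. This is the most valuable addition, because a second ATP-site allele could share the first one's side effects. Try single substitutions at direct calmodulin contacts in the regulatory segment. Avoid broad changes there, which could disturb autoinhibition.
2. Build a fragment that lacks the kinase domain but retains the entire amino-terminal interaction region. Cutting into that region would make a failure hard to interpret.
3. Introduce these, your current mutant, wild type and empty vector into silenced keratinocytes, adjusting the proteins to equal levels.
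4. Assay each protein against myosin regulatory light chain with calcium and calmodulin, using material free of endogenous MLCK. Check your keratinocytes too, remembering that other kinases phosphorylate the same substrate.
5. Make a table of activity and rescue, with a separate column for every cellular phenotype you hope to follow in the animal.

Let that table decide the order. If even one inactive variant restores migration, catalysis is probably unnecessary for it, and your current allele would be a misleading model. A calmodulin-contact mutant still has its active site, so look hard for residual activity. Fragment rescue in knockout cells would be firmer evidence. The verified inactive, full-length rescuer would then be the better allele for asking what catalysis contributes in vivo.

If all the distinct variants fail, proceeding is reasonable, although the requirement remains unproven. Include wild-type littermates and a conditional null, and ideally a second allele that blocks activation. Culture results may not carry over to skin, so verify expression and activity there as well.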